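A herbicide researcher might reasonably suppose that one medium gives all compounds a fair test. In yeast made dependent on a plant enzyme, however, acidity strengthens one herbicide and weakens another, probably partly through uptake. At a single pH, a sensitive enzyme can appear resistant.

Comparisons of Candida isolates have a similar weakness. This yeast damages epithelial cells by forming filaments, which most vaginal isolates do poorly in serum-free DMEM. They seem harmless, although RPMI medium reveals their activity. In each case, the score partly measures how well the conditions suit the contestant.

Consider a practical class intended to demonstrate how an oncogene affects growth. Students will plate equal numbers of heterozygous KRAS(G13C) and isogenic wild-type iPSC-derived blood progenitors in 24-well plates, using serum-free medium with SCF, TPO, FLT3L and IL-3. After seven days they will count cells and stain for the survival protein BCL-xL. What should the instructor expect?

The genotypes are now the contestants, and the cytokines correspond to the pH or the choice of medium. That warns of a conditional ranking, but its direction must be learned by experiment. With IL-3, these mutants can yield fewer cells than wild type, although they survive and cycle better in SCF plus FLT3L alone. Possibly mutant RAS compensates for weak stimulation but causes stress under IL-3. The class may thus wrongly learn that the mutation is always a burden.

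Because results vary among laboratories, the instructor should rehearse with SCF plus FLT3L, that pair plus IL-3, and the full cocktail. For each, obtain bead-based viable counts, EdU incorporation and a death measurement that includes dying cells. BCL-xL may be raised even where mutants lose, so have students report it only as a property of the survivors.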